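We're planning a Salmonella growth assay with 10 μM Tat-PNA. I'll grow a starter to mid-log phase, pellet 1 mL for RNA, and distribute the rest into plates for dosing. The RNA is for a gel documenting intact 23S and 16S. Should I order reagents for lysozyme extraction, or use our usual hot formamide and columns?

Pairing a familiar preparation with a new treatment calls for some thought, because treated material may come through it differently. In Salmonella exposed to Tat-PNA, hot formamide produces an unexplained shift in both large rRNA bands that survives column cleanup, whereas lysozyme does not. Healthy RNA could then look abnormal.

For that to happen, however, the extracted cells must have met the conjugate. Your pellet is taken from the starter before dosing, so it consists of ordinary untreated Salmonella, for which your method works. There is nothing to gain here by ordering new reagents. Lyse the pellet in hot formamide, clean it up on your usual columns, and run the gel.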